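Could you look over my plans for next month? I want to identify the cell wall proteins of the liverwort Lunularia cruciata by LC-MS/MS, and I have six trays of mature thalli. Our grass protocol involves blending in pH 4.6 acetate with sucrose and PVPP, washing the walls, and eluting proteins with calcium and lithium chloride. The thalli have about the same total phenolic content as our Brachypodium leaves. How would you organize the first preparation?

The natural first move is to run the grass protocol, perhaps adding DTT as insurance. In another liverwort, Marchantia, that can give nearly black extracts despite a similarly ordinary phenolic content. Oxidized phenolics attach to proteins and hinder identification, and gel filtration leaves the color in place. DTT is probably too weak at this pH, whereas tris(2-carboxyethyl)phosphine (TCEP) stays active.

The support for TCEP comes from paler extracts and successful proteomics in Marchantia only, so start by splitting a batch of your oldest thalli.

1. Chill 5 mM sodium acetate containing 0.4 M sucrose and 1% PVPP.
2. Add fresh 20 mM DTT and protease inhibitors. Give half the buffer 10 mM TCEP before any tissue is broken.
3. Bring both halves to pH 4.6, since TCEP hydrochloride acidifies this buffer sharply.
4. Blend one portion of thalli in each, then purify and elute normally.
5. Compare color and SDS-PAGE patterns.

If the DTT portion darkens while the TCEP portion stays light with distinct bands, adopt the combination. If both extract cleanly, Lunularia needs no TCEP.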